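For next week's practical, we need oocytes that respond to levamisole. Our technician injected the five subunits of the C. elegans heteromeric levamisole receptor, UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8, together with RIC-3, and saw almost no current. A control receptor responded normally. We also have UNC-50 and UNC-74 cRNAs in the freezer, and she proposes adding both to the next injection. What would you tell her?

Inject RIC-3, UNC-50 and UNC-74 together with the five subunits, just as she proposes. You would add helpers to RIC-3 singly if you were trying unproven candidates on a silent homomeric receptor, because pooling them can mask a rescue. But hers is the heteromeric levamisole receptor, and these three proteins are its established set. Robust expression needs all of them, and her first mix lacked two. She should keep the trio together, allow about three days, and check a few oocytes with levamisole before class.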